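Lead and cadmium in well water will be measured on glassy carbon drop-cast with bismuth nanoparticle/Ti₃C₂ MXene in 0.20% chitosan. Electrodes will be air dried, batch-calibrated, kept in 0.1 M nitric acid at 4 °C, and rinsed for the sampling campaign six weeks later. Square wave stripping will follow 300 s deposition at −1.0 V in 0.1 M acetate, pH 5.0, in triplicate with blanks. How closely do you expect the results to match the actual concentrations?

At first sight, the results should match well. Bismuth is a good stripping surface for both metals, acetate at pH 5.0 is suitable, and five minutes at −1.0 V should give useful sensitivity at low micrograms per litre.

That depends on the coating being the same in the field as it was at calibration. Some ageing might be tolerable in dry, sealed, cold storage, but these electrodes will spend six weeks in acid at about pH 1. Chitosan's amines are protonated there, and a film that has only been air dried, without crosslinking, will swell and dissolve, probably within hours to days. That releases the particles it holds. Bismuth nanoparticles also oxidise and dissolve in aerated nitric acid, and any remaining MXene is prone to oxidation in water. Refrigeration cannot slow these processes enough, and rinsing will carry away loosened material.

The campaign would then use nearly bare glassy carbon with a calibration made for a much more sensitive surface. Blanks would look clean, and triplicates could agree while all being wrong.

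Expect results well below the true concentrations, with possible false non-detects in contaminated wells, especially for cadmium. Coat the electrodes shortly before use, or store them dry under inert gas and verify their response. Calibrate on the day, preferably by standard addition to the well water, and check a reference sample before reporting any well as safe.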